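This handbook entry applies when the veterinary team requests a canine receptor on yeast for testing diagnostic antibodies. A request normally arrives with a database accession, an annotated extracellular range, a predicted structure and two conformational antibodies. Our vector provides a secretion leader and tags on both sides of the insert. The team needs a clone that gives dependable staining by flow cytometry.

Do not assume that the annotated range will display normally. It describes topology and may include a short hydrophobic stretch beside the membrane that strongly lowers both tags and nearly eliminates conformational binding.

1. Inspect both ends for hydrophobic residues outside the fold, because these probably promote aggregation and retention of the whole fusion. Consider exon junctions as cut points, but never remove part of the fold, structural cysteines or required epitopes.

2. Leave out the native signal peptide. The vector supplies one, and retaining the original can do similar harm.

3. Build versions with and without each suspect segment, and induce each three times independently. This is the decisive step, since the evidence comes from one protein and the mechanism is untested.

4. Stain the N-terminal tag for total display, the C-terminal tag for full-length display, and both antibody epitopes for folding. Set voltages on a separate bright control, because untrimmed clones may be near background.

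5. Divide each geometric mean fluorescence by the trimmed version's value. Two reduced tags indicate poorer display, and a greater antibody loss suggests poorer folding too. Losing only the C-terminal tag suggests truncation.

6. Heat displaying cells for ten minutes at temperatures from about 45 to 75 °C, cool them, and stain. Binding should fall if the antibodies report folding.

7. Keep the version with the best conformational binding and display. Expect only partial rescue if the fold is also unstable.

8. If binding remains poor, mutagenize the trimmed insert at about three nucleotide changes per gene. Sort for binding relative to display, so that you select for folding as well as abundance.

9. Check hits with an antibody unused in sorting, a heat denaturation curve and size-exclusion chromatography of soluble protein, because bright staining does not exclude aggregation.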